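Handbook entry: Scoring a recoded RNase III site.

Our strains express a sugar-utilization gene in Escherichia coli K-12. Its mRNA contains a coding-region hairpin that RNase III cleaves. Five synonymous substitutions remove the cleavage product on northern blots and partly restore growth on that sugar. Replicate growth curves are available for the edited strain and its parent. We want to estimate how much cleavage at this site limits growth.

Synonymous edits can understate rescue when they create a splice acceptor that a spliceosome joins to an upstream donor, sending the RNA into decay. This gene is expressed in E. coli, which has no spliceosome, so the ordinary comparison stands.

1. Confirm that the blot detects cleavage in the parent, so that its absence in the mutant is meaningful.
2. Subtract the parent's growth rate from the mutant's, using matched cultures, to estimate the cost of cleavage.
3. Report that difference with its uncertainty. Donor mutants and junction searches are unnecessary because this splicing route cannot operate.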